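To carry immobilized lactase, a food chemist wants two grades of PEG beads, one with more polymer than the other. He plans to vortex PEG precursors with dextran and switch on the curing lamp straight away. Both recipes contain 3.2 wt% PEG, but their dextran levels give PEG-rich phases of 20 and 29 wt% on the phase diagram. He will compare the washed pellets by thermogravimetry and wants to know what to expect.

Question 1. What is the customary prediction, and why does it fail?

Bead composition is usually read from tie-line endpoints, but these describe equilibrium. Immediate curing apparently traps partly blended phases, so his pellets should be similar.

Question 2. How can he obtain distinct grades?

He should vary total PEG, trying 2.2, 3.5 and 5.3%, fit pellet content linearly with an intercept, and interpolate. Curing must stay prompt because prolonged standing increases polymer content.

Question 3. Is this assured with enzyme present?

No, the evidence covers few formulations. His original pair provides a check, since matching pellets would support the rule.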